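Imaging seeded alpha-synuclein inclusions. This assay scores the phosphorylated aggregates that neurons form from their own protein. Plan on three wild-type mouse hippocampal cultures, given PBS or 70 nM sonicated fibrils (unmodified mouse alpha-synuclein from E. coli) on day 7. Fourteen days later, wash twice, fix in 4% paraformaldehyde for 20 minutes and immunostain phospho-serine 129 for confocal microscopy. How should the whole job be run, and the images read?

Let's follow a neuron from day 7. Within hours it takes up fibril fragments, some of which reach the cytosol and recruit its own alpha-synuclein. Over days, phosphorylated threads appear in axons, then in cell bodies. We feed with gentle partial medium changes so that it stays healthy until day 21.

Could we be imaging the fibrils we added? They arrive unphosphorylated, so those stuck outside are essentially invisible. Some internalized seed might become phosphorylated, but it would have to rival two weeks of recruited protein and form long threads, which is unlikely.

Could the neuron lose its inclusions at harvest? It experiences a minute or two of washing before fixation begins. That might shift soluble phosphorylation, but cannot dismantle packed fibrils. Earlier death could remove heavily burdened cells, although at roughly 1 µg/mL we expect most to survive, and neuron counts will show this.

So we run the plan as written. We add freshly sonicated fibrils or PBS to sister wells from each culture, handling seeds with containment and SDS decontamination. We wash gently with warm buffer, fix, permeabilize, block, and stain for phospho-serine 129, MAP2 and nuclei. We collect confocal stacks at identical settings, set the threshold above the PBS background, and report inclusion area per neuron and the fraction of cell bodies with inclusions for each culture. We expect faint staining with PBS and bright neuritic threads and perinuclear inclusions with fibrils, which we can read as seeded aggregates of the neurons' own protein.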